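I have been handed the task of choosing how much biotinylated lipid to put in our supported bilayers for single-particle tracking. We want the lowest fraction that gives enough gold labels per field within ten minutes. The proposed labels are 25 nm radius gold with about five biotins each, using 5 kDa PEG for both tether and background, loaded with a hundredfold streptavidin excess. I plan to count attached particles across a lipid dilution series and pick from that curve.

The curve will depend on the labels as much as on the lipid. Gold made as proposed binds biotin surfaces some ten times more slowly than gold with shorter background PEG, perhaps because the brush obstructs streptavidin's approach to the biotin. I would compensate by adding far more biotinylated lipid than good labels need. Sizing would give no warning, since weak and active labels look alike by size. The labels have to come first.

1. I will coat the gold with 3 kDa background thiol-PEG and 5 kDa biotin thiol-PEG at a molar ratio of 1575:1, then wash away unbound PEG. This is the change that matters most, and it retains the nominal five biotins.

2. I will run the particles slowly into stirred streptavidin to limit cross-linking. Final concentrations of 0.34 nM particles and 170 nM protein give a hundredfold excess over biotin, which is ample for this coating.

3. If our tracking work requires equal chain lengths, I will load at 1.7 μM instead. That takes ten times the protein but regains most activity without added clumping. Because I want protein anchored through biotin, I will put biotin-free gold through the same treatment. Comparable activity would suggest nonspecific adsorption, and I would change the coating.

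4. I will wash out free streptavidin so that it cannot occupy the lipid's biotins, and then measure the particle concentration.

5. I will verify capture on a reference biotin surface, well under the diffusion limit, subtracting counts on a blocked surface. I will also try a biotin-free bilayer, because tracking depends on the coat not sticking to membranes.

6. With a batch that passes, I will apply equal particle counts to every bilayer in the series for ten minutes and subtract the background.

I will then recommend the lowest lipid fraction that reaches our required label count with that batch.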